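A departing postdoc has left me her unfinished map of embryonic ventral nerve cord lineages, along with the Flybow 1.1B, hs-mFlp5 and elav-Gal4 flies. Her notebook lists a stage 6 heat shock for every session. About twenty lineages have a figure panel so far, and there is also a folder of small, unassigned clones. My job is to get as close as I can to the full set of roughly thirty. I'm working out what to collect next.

These clones appear to begin in neuroblasts after delamination, often once the first division is over, rather than in the neuroectoderm. That means her stage 6 shocks favored early neuroblasts, and continuing her routine would mostly duplicate panels. I'll check whether the blanks include NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, which tend to need later induction.

My priority is a new cohort shocked once at stage 11. After an hour's egg collection at 25°C, I'll age the embryos to 6–7 hours, seal the agar plates and submerge them at 37°C. I'll begin with 28 minutes and revise that according to how well clones separate. Next come 20 hours at 14.5°C to hold back extra recombination, and 2 hours at 25°C to bring up the signal.

I still need a separate cohort at stages 5–8, because early neuroblasts have made several progeny by stage 11 and would give truncated panels. Those embryos get the bath at 2.5–3.5 hours, then 16–18 hours at 14.5°C and 5.5 hours at 25°C. I'll view both cohorts alive at stages 16–17, locating clones within the GFP-labeled cortex and neuropil.

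The same timing might explain her unassigned folder. If she was looking for aCC and pCC to recognize NB1-1, TB for NB1-2, or RP2 for NB4-2, she was relying on cells that are rarely or never included. I'll revisit those clusters using position and whichever axons are labeled, with dye-filled reference lineages beside me. Each caption will state what is missing. A truly complete panel would take single-cell DiI labeling in the neuroectoderm.

This explanation is deduced from limited clone data, and better windows may exist. Logging every identification with its cohort will show whether it holds here. For persistent blanks, I'll aim the shock nearer delamination before mounting more embryos. NB5-5 may stay blank regardless.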